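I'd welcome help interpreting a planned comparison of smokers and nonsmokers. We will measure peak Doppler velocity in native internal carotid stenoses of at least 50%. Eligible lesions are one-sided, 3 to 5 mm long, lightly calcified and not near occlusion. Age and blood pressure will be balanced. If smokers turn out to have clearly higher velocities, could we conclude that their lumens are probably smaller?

You would be reading a group difference through a proxy, which fails if one group has more of something else that boosts it. Disease genes, for instance, can seem specially connected merely because they belong to well-connected biological functions.

With carotid velocity, that something can be lesion length. Longer lesions can show faster flow at the same area, for reasons unknown, and so appear tighter. Evidence from different laboratories is mixed, so cohorts with long lesions should test velocity against length divided by area.

But that pattern begins at roughly 7 mm, and has not been detected below it. The boundary is approximate, yet your longest lesions sit well under it. Compare velocities in the usual way, give a confidence interval, and read a clear excess as evidence of smaller average lumens.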